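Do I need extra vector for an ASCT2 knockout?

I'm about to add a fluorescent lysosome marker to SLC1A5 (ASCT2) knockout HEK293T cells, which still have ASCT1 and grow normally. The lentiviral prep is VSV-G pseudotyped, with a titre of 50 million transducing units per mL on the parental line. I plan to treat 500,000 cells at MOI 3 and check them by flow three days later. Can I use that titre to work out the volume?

Yes, use the parental titre.

Losing ASCT2 matters when the vector carries the BaEV envelope. A standard BaEV titre mostly reflects that receptor, and HEK293T cells left with overexpressed, tagged human ASCT1 take up those vectors hundreds of times less efficiently. With such a prep you would want to change envelope or measure delivery on the knockout before committing.

Your prep carries VSV-G, which enters without ASCT2. Your target is also a healthy derivative of the line used for titration, so the knockout gives you no reason to adjust the number.

Multiply 500,000 cells by an MOI of 3 to get 1.5 million transducing units. Dividing by 50 million per mL gives 0.03 mL, or 30 µL. Rounding up to 35 µL is a reasonable allowance for handling error, and you can expect most cells to become positive.

Keep the medium volume and any additives comparable to those in the titration, and leave one well untreated for gating. Add your 35 µL and run the flow on day 3.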